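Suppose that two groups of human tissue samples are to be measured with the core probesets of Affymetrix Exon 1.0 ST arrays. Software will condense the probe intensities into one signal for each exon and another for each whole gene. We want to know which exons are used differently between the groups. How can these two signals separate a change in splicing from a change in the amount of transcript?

An exon's abundance is its gene's abundance multiplied by the fraction of transcripts containing it. Taking logs and comparing groups gives E = G + S, where E is the exon's change, G is the gene's change and S is the splicing index. Thus S = E - G, provided that both measurements respond equally to expression.

With IterPLIER genes and PLIER exons, logged after adding 16, they do not. The gene signal tends to change more. For an exon with unchanged splicing, approximate this as E = kG, with k below 1. Then S = (k - 1)G, which has the opposite sign to G.

This accounts for about 90% of significant exons appearing skipped in rising genes and about 95% appearing included in falling genes. The error is systematic, so smaller p-value cutoffs cannot clear it.

The algebra also supplies a check: correlate S with G, and count calls by gene direction. That pipeline gives about -0.4 to -0.6, while RMA gives almost zero.

We therefore summarize both levels with RMA and no offset, require balanced counts and a correlation within about 0.1 of zero, and test individual candidates by RT-PCR.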